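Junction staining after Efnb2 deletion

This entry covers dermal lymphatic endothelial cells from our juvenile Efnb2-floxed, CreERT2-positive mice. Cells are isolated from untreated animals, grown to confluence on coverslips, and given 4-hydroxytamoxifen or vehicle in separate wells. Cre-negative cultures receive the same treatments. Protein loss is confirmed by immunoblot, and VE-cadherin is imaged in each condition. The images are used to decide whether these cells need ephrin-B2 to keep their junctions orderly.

Most people would first compare deleted and control wells, and that is correct here. In animals, damaged collectors can disorganize junctions even in untargeted capillaries draining into them. These cells lose the gene on coverslips, with no collector downstream.

1. Image equally confluent fields blind, because density alters junction shape.
2. Compare fractions of linear, reticular, jagged and discontinuous junctions per isolation, because sister wells are not independent.
3. Attribute changes absent from treated Cre-negative cultures to gene loss in the monolayer, because those controls account for the drug.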